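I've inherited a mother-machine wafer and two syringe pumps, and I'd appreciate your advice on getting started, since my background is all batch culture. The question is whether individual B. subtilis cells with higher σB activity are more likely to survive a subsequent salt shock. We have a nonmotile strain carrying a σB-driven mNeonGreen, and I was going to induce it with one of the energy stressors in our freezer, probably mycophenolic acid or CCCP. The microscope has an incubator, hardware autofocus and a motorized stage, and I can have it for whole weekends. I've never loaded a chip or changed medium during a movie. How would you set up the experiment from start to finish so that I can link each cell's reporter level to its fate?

I'd record a baseline, induce with CCCP, apply the salt shock and score regrowth, all in one movie. Spend your first weekend just practising loading and switching.

- Check that the channels suit Bacillus, at roughly 1.2 to 1.5 µm wide. Cast PDMS at 10:1, cure overnight at 65 °C, punch the ports and plasma bond to a coverslip. Passivate with about 1 mg/ml BSA.
- Concentrate a late exponential culture 50-fold or more, inject it and spin the cells into the channels. Flow warm medium containing 0.1 mg/ml BSA at 5 to 10 µl/min for three or four hours at 37 °C.
- Join the pumps at a Y close to the inlet, with a shutoff valve on each line, and replace the idle syringe for each new medium. Prime carefully, since bubbles ruin runs, and time the switching delay with dye.
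- Image phase every three to five minutes and mNeonGreen every five to ten, keeping exposure low because blue light can activate σB.
- Record two hours of baseline, 30 to 60 minutes of CCCP, about an hour of salt and at least six hours of recovery. Start around 20 to 40 µM CCCP and titrate on the chip, since PDMS absorbs it. Try 1 to 2 M NaCl, aiming for about half the cells surviving.
- Run an inducer-only pilot, since timing varies with dose and setup. CCCP's response is fast and transient, so have the salt arrive at its peak. Mycophenolic acid at 60 µg/ml builds over hours and stays high, probably because it acts indirectly by depleting guanine nucleotides. If you use it, pilot for at least ten hours and shock on the plateau, perhaps six to eight hours after it arrives.

Track a few hundred mother cells with DeLTA or BACMMAN. Use mean fluorescence from the last frame before salt arrives, because salt both induces σB and shrinks cells. Define survival as resumed growth and division, and score cells that wash out separately.

Fit survival against reporter level with pre-shock elongation rate as a covariate, since slow cells can be both brighter and hardier. Repeat on three days, including uninduced, no-salt and ΔsigB controls. If CCCP itself kills cells or they recover poorly, induce by glucose limitation instead.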